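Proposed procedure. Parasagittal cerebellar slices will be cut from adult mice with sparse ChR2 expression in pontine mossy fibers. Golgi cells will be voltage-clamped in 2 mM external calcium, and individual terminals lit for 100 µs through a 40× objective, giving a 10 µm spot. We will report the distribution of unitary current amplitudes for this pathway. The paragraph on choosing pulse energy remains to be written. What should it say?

Reviewer's comments. The stimulus here lands on the same structure that generates the signal. Wherever that is so, its strength may govern how much comes out, as well as whether anything does. Weak illumination probably brings a terminal to threshold slowly, limiting calcium entry. Choosing the minimum effective energy could therefore shift your distribution down two- to threefold, and make the pathway seem weak.

Threshold successes can be miniature-sized, delayed and poorly timed. The literature is divided on this, so the procedure should test for it.

1. At each isolated spot, increase energy from subthreshold, recording 80–100 trials per level.
2. Search at least 10 ms after each pulse, and plot failure rate, success amplitude, latency and jitter separately.
3. Select the lowest energy where amplitude and failures have plateaued, with roughly 1–2 ms latency and 0.1–0.2 ms jitter.
4. Establish isolation by position, moving the spot in 2 µm steps at that energy. Responses should disappear within about 10 µm.
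5. Enter only each terminal's plateau amplitude in the distribution.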